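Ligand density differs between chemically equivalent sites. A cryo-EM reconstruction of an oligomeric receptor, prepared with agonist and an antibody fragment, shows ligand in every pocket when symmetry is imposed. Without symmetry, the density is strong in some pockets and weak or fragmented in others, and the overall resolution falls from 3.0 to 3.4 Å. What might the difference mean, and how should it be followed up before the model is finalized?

The pockets may be unequally occupied, with symmetry averaging making them all look full. However, removing symmetry also reduces signal, so noise alone could explain both the patchiness and the resolution loss. Variable poses or uneven antibody binding are other possibilities.

First compare each ligand with its neighbouring side chains in both unsymmetrized half maps. If they fade together, suspect noise or local motion. Reproducibly weak ligand in a well-resolved pocket suggests lower occupancy or ligand disorder.

Then symmetry-expand, run focused classification on the pocket without alignment, and refine locally. Check whether ligand density tracks pocket closure or antibody binding. A potentiating fragment added first might shut a contacted subunit's pocket, even from a distance, and keep agonist out. If those pockets are closed but empty, test this by adding agonist first.

If distinct states reproduce, model them separately, building ligand only where supported. Otherwise, keep the symmetric model without claiming full occupancy, and deposit both maps. Grids with more agonist can test for undersaturation.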